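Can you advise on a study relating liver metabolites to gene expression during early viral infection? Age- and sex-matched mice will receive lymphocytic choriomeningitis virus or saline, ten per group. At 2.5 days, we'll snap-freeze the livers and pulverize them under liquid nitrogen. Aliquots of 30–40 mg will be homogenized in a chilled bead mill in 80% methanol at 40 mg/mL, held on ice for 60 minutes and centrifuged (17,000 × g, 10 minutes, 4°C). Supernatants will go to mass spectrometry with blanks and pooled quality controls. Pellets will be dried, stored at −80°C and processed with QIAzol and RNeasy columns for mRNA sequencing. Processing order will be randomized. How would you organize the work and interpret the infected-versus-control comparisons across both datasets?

The step to weigh is whether RNA survives an hour of metabolite extraction. Cold 80% methanol suppresses RNase activity and precipitates RNA, so it should remain in the pellet in good condition. Both groups share any modest loss, and you gain two measurements from the same tissue.

Harvest both groups at the same time of day with identical food access, freeze promptly, and keep the powder frozen while weighing. Balance groups across your randomized batches, avoid overdrying the pellets, homogenize them fully in QIAzol and run routine RNA integrity checks. Use the blanks to remove background features and the pools to correct drift.

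Analyze each dataset with the mouse as the replicate and false discovery rate control, then integrate by pathway and by animal, adjusting correlations for infection group. Expect strong induction of interferon-stimulated genes alongside metabolic changes.

You can read the differences as the liver's overall response to infection at 2.5 days, including systemic effects such as altered feeding, with concordant transcript and metabolite changes identifying the best pathways to follow up.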